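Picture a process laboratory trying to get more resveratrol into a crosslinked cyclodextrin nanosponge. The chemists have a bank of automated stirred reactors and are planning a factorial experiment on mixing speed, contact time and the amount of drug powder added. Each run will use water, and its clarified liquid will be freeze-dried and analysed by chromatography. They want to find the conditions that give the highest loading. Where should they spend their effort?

Most people would add more drug and stir for longer, keeping water because it pushes hydrophobic guests into cyclodextrin. But once water is saturated, extra powder adds nothing to the dissolved concentration, and dissolved drug is apparently what the network takes up. Keeping only the clarified liquid also loses loaded particles.

So put your effort into solvent and recovery. Make sure the polymer neither dissolves nor becomes tacky in absolute ethanol. Prepare a clear 10 mg/mL solution of resveratrol in that solvent, and suspend 5 mg of carrier in each millilitre. Give it 48 hours of stirring at room temperature with light excluded. Catch the particles on a filter and let them dry at 25 °C for about three days. Together, those changes can be worth a factor of ten.

Treat that as a possibility, since it has had little testing across drugs. Make water, 50% ethanol and absolute ethanol three levels in your design, collect the same fraction from each, and verify that you aren't merely counting surface crystals. For soluble, uncrosslinked cyclodextrins, aqueous complexation remains appropriate.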